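Whose needs does a standard schedule serve? In cell fusion assays, timing chosen for a complete receptor undersells a shortened one supplied with its missing piece, probably because the latter engages slowly. Each needs its own preincubation conditions. Inherited settings generally favour whatever most resembles their original subject.

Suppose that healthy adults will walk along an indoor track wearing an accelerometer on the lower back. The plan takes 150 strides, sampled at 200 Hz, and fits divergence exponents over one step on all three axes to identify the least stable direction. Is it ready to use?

Again, one duration covers several responses, and may interrupt some while outlasting others. The axes take the receptors' place, so their ranking could reflect how well a step suits each.

Treadmill force plates give grounds for suspicion. There, log divergence rises rapidly for about 0.5–0.75 stride in vertical force, 1.5–2 in mediolateral centre of pressure, and longer in anteroposterior, unpredicted by period. Those timings may not transfer to the trunk or to overground walking. First plot pilot curves for each axis until they level, and try shorter and longer windows. If the bends coincide and the ranking holds, keep the plan. Otherwise, fit each between 10% and 90% of its rise, checking that a long, slow phase does not dominate.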